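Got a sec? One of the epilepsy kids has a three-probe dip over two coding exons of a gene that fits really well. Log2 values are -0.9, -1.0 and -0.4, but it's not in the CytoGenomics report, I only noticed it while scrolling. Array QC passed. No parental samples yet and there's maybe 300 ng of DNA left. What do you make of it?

I'd treat it as a plausible heterozygous deletion that needs independent confirmation. Two probes are right at the expected -1, a depth that artefacts seldom reach, and the -0.4 could be a weak responder, a probe overlapping a breakpoint, or noise just outside the deletion. It probably missed the score threshold or minimum probe filter. The ADM-2 score grows with probe count, so a real three-probe deletion can fall short. The main alternative is a local artefact, which overall QC wouldn't catch.

I'd save the DNA for a targeted test, since repeating the array could use it all and would only test the same probes.

1. Inspect the three spots and their outlier flags, and check that the dip comes from low patient signal rather than high reference signal. One excluded probe could explain the missing call.
2. Look at those probes in other samples run with the same reference. Recurrent dips suggest poor probes or a common variant.
3. Reanalyse in a copy of your method with a two-probe minimum, ADM-2 at 6 and Fuzzy Zero off, then a lower threshold if needed. This shows why it was missed, but doesn't confirm it.
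4. Measure the DNA by fluorometry and run MLPA if a kit covers those exons, using 50 to 100 ng. Otherwise, use ddPCR or qPCR at about 10 ng per well, targeting each exon and a normal flanking region against a reference locus. Get the assays working on control DNA first. A deletion should give about half the normal dosage.
5. Request fresh EDTA blood from the child and both parents now, so you have a fallback and can test inheritance.

If it confirms, check whether the exons are in the relevant transcript, whether their loss shifts the frame, and whether loss of function causes the disease, then compare with ClinGen and gnomAD. A recessive gene would need sequencing for a second variant, while inheritance from a healthy parent wouldn't exclude an incompletely penetrant one.

Hold the report if it hasn't gone out. If it has, tell the clinician that an unconfirmed finding is being followed up.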